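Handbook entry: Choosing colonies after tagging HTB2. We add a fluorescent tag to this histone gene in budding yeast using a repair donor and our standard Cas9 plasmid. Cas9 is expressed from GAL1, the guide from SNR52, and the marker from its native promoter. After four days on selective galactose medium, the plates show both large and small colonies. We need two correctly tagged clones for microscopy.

1. Count the GAL1 promoters. Plasmids with two can recombine and give large, poorly edited colonies, which makes small ones the better choice. Ours has only one, so that cause is absent.
2. Pick well-separated colonies of any convenient size, as usual. Mixed sizes also occur with a single GAL1 promoter and give no reason to favor small colonies.
3. Run PCR with primers outside the donor arms and sequence clean positives, because appearance cannot confirm the tag. Keep two verified clones.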